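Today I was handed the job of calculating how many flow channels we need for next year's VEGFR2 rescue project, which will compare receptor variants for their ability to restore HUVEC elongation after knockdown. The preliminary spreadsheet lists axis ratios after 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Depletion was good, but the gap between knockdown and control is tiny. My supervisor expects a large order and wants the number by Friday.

The EBM-2 entry is what stops me. In that medium with 2% serum, HUVECs elongate and align despite losing VEGFR2, even though shear phosphorylates the receptor. Buying more channels will not create a defect to rescue. The defect should appear in M199, with or without supplements, so I need an effect size measured there.

I'll request a pilot crossing control and VEGFR2 siRNA with both bases, using matched donors, 2% serum and 15 dyn/cm², and switching media four hours before flow. Tie-2 siRNA should block remodeling in either base, which will tell me the assay works. I'll take major over minor axis from ellipses fitted to over 500 VE-cadherin outlines, across at least five fields, and average per channel. Since the evidence comes from a single lab, I'll test the medium-by-knockdown interaction myself.

For 80% power at a two-sided 5% level, I need roughly 16 × (SD/Δ)² channels per group. SD will be the between-channel standard deviation in M199, and Δ the smallest rescue worth detecting. Friday's order should cover only the pilot.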